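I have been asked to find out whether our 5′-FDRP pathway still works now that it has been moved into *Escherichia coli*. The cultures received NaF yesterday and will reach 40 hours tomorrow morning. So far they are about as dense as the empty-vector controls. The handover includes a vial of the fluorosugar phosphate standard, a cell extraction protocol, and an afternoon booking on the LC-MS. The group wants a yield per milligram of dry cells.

I must save the broth. Fluoride-fed *Pseudomonas putida* can have most of its 5′-FDRP outside the cells, whether through leakage or export. Charge cannot hold a molecule behind a damaged membrane, and normal density can conceal such damage. I cannot assume that *E. coli* behaves identically, so I will measure medium, wash, and pellet separately. Each amount is concentration times volume divided by spike recovery. I will sum them for the same culture volume and divide by dry weight. An empty pellet alone would not tell me that the pathway had failed.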